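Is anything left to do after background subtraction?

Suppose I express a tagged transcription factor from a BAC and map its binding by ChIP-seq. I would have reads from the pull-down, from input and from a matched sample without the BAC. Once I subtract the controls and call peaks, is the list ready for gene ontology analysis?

Your reads come from both the genome and the BAC, and the aligner stacks the BAC's share onto its source interval. For fly Atf3::GFP, that interval collects roughly a quarter of calls despite both controls. Other constructs may differ, so count yours. Compare the result with equally long flanking windows and with total peaks × clone length / mappable genome size. Without an excess, flag the interval and proceed. With one, withhold its peaks from the ontology analysis, readmit only those with added support such as the factor's motif, and report your choices.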